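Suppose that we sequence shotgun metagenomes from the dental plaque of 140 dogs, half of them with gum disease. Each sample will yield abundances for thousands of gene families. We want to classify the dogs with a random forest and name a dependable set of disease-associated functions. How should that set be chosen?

With far more features than dogs, a ranking depends on both the forest's randomness and the animals sampled.

Averaging reduces the first dependence. Within each of ten 80/20 splits, fit 20 forests and calculate I = (I₁ + … + I₂₀)/20 for every feature. Sort these means downward, and call the features above the knee S.

Requiring agreement addresses the second: C = S₁ ∩ … ∩ S₁₀. Refit on each split's survivors for up to five rounds, and take C where median test AUC peaks.

One miss excludes a feature from C, and AUC doesn't measure that loss, so accuracy alone cannot choose the importance metric. In human gut cohorts, the appealing choice, SHAP, leaves C smaller than Gini importance does, sometimes empty, at comparable AUC.

Labs differ in their results, and canine plaque is another system. Therefore, count C under both metrics from identical first-round forests, at their knees and at a matched list size. Unless those counts contradict the gut pattern, let I be Gini importance.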